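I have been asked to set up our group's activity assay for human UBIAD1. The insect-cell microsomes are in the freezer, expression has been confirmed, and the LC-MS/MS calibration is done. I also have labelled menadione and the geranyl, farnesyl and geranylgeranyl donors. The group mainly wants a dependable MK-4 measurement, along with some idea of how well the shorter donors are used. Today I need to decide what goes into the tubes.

Most people would begin with one master mix containing millimolar MgCl₂, since this enzyme family usually needs it. For me, that would probably cut the very signal we care about. In such microsomes, MK-4 formation peaks with no added magnesium, while the two shorter donors keep improving up to 30 mM. I could mistake a buffer effect for a chain-length preference.

So my base will be 100 mM Tris-HCl at pH 8.5 with 1 mM DTT, and I will pipette MgCl₂ separately. Each donor gets its own series of 0, 0.1, 1, 10 and 30 mM. I will use 100 nM of each substrate and 5 µg protein per 1 mL tube, allowing three hours at 37 °C.

For MK-4, one minus the ratio of supplemented to unsupplemented rates tells me what magnesium costs. It stays only where I see a gain. My summary will show shared-buffer and individually optimised rates, each labelled with its magnesium level.

Other groups' findings conflict, so my titration has the final say. If we later purify the enzyme, I must redo both magnesium and pH.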